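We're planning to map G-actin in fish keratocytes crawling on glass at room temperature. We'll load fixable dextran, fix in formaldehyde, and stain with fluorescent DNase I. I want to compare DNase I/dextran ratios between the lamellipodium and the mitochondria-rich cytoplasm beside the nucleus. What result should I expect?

Your prediction depends on how much of each reading belongs to the thing you want. A measurement that takes in neighboring material runs high, especially where the target is scarce. Calipers on a mouse's cheek can register a sizeable tumor when they are gripping almost nothing but normal tissue.

Your surplus comes from filament pointed ends and mitochondria, both of which bind DNase I. In Aplysia growth cones, limited evidence places most of it in the organelle-rich center, so peripheral enrichment is probably understated. I suspect your lamellipodium will also look less enriched than it is, but its many filament ends could reverse the error.

To find out, extract living sister cells for 3–5 minutes in 1% Triton X-100, using an osmotically matched stabilizing buffer with 10 µM each of phalloidin and taxol. Wash, fix and stain alongside the others. Excluding nuclei, calculate each region's DNase I intensity as a fraction of its fixed-first value. A larger fraction in the cell body suggests understated enrichment, while a larger one in front means apparent enrichment could be an artifact.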